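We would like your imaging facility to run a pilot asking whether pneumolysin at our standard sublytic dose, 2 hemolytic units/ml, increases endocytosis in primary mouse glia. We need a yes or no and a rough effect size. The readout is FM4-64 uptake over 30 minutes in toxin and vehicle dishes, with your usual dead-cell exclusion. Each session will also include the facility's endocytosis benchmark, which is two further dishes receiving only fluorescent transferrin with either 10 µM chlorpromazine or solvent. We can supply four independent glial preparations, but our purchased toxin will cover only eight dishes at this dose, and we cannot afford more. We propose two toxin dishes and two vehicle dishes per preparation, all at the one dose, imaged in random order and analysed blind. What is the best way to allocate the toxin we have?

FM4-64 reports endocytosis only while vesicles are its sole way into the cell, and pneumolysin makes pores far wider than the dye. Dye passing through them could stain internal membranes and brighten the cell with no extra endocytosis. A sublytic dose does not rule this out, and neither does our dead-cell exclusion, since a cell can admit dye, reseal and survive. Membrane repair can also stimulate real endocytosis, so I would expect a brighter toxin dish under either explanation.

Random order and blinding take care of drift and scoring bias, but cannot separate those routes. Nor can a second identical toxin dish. The images themselves can help, though, at no cost in toxin. Endocytosed dye should appear in puncta, whereas leaked dye should stain internal membranes more widely, so I would score punctate signal in the cells that pass our exclusion.

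Does anything else need a share of the toxin? If you were using chlorpromazine to identify the uptake route, it would, because a drug that enters membranes might worsen pore damage and call for combined controls at several doses. Here it goes only into separate transferrin dishes and never meets the toxin. You are asking only whether your standard dose increases uptake, and roughly by how much. The duplicates serve that question by averaging out dish variation and keeping a preparation usable if one dish fails.

I would go ahead as you propose, with two toxin and two vehicle dishes from each of the four preparations at the single dose. We will calculate one ratio of toxin to vehicle per preparation and report the average and spread of those four values.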